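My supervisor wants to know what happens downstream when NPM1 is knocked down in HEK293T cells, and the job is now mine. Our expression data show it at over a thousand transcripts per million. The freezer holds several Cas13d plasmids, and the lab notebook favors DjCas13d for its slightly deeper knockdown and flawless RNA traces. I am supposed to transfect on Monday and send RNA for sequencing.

NPM1's abundance is what should settle this. So much target will activate lots of enzyme to cut other messages, and DjCas13d can skew hundreds of genes behind flawless traces. I will take hfCas13d, which should knock down nearly as well while disturbing much less. A few extra points of depletion are not worth a misleading gene list. Since other groups' findings vary, I will first co-express an untargeted fluorescent reporter with each enzyme. If it reproducibly dims with the NPM1 guide relative to a non-targeting guide, I will suspect collateral cutting.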